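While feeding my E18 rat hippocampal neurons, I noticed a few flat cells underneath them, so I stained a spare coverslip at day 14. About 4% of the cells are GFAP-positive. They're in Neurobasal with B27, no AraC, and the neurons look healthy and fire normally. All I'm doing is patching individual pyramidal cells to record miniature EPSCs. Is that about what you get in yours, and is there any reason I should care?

About 4% GFAP-positive cells at day 14 is normal for E18 rat hippocampal cultures in Neurobasal with B27, and is towards the low end without AraC. A few glial progenitors always come through the dissection and divide slowly even without serum. For patching individual pyramidal cells, there is no reason to worry.

If anything, the astrocytes are helping, since they promote synapse formation and maturation, clear glutamate and support survival in older cultures. Many labs add them deliberately for electrophysiology. I wouldn't introduce AraC, which can stress the neurons and would gain you nothing here. Carry on with your usual feeding, and expect the flat cells to spread somewhat if you keep the cultures into a third or fourth week.

Because glial coverage, neuronal density and age all influence mini frequency, compare conditions on sister coverslips at matched ages across at least three preparations. That takes care of ordinary variation between cultures without any routine GFAP staining, so go ahead and record.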